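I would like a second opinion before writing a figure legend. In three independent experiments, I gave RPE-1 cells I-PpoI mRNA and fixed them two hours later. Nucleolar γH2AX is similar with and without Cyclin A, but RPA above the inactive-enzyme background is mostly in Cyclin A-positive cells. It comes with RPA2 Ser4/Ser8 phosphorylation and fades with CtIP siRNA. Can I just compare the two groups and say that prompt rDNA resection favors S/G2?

Yes, the direct comparison is appropriate. A single fixation causes trouble when the nuclease has been active for around four hours or more, because G1 cells then acquire RPA too and the contrast fades. You fixed at two hours, ahead of that rise.

Go ahead with ordinary scoring. Keep the threshold from your inactive enzyme and include foci both within nucleoli and along their edges. In each experiment, work out the proportion of γH2AX-positive cells that are also RPA-positive, separately for the two Cyclin A categories. Show the three pairs of proportions, and give the mean paired difference with its confidence interval, treating the experiment as the unit of replication.

Your controls already address the main alternatives. Similar γH2AX argues against G1 cells having escaped cutting, while the CtIP dependence and phosphorylation support reading RPA as resection.

The legend can say that rDNA resection occurs predominantly in S/G2 cells two hours after I-PpoI mRNA transfection. You need no further samples to support that statement.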